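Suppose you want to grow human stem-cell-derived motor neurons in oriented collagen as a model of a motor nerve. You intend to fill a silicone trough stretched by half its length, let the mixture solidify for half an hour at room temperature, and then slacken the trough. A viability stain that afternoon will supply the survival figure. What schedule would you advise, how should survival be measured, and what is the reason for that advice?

**1. When should the trough be slackened?**

Slacken it at roughly five minutes, when short fibrils exist and can still turn. Complete gelation for 30 minutes at 37 °C and add medium. Releasing solid collagen buckles its fibrils. With embryonic hippocampal neurons, the proposed schedule also leaves few alive on day 3, although most stain live at two hours, whereas early release preserves them.

**2. Why do those neurons die, and how certain is the explanation?**

The loss is known, though only qualitatively, and its cause remains open. Solid collagen may transmit harmful stress as the mould contracts. Alternatively, the extra time without medium may do the damage. A brief hold reduces both, so the advice does not depend on which is right.

**3. How should motor neuron survival be measured?**

Delayed death has not been established for this cell type, and an afternoon stain cannot exclude it. Release early, then run live/dead and metabolic assays on day 3 against an unstretched gel given only a five-minute hold.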